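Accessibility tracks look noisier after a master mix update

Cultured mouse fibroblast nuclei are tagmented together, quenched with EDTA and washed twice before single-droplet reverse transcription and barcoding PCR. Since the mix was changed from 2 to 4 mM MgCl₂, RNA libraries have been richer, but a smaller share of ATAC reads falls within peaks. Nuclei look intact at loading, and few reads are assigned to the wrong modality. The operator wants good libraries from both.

The probable cause is carryover despite washing. Magnesium revives residual Tn5, which attacks DNA exposed by lysis, and loose adapters prime background amplification.

Returning to 2 mM sacrifices the RNA gain. Instead, stay at 4 mM and supplement the master mix so that droplets contain 1 µM unamplifiable duplex DNA as a Tn5 decoy and 0.5 µM adapter-complementary oligonucleotide with a blocked 3′ end. Expect the share of reads in peaks to recover almost fully, with transcript yield preserved. Because the mechanism is largely inferred, verify recovery against unsupplemented 2 and 4 mM controls sequenced equally deeply.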